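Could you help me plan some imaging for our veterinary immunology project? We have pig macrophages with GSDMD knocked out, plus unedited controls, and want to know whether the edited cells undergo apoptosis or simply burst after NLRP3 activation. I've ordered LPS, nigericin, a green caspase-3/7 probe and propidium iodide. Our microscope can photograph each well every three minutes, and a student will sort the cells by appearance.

Switch to 5 mM ATP for the imaging. Nigericin can swell GSDMD-deficient mouse macrophages despite active apoptotic caspases, probably osmotically, so your student could miss apoptosis. Experience elsewhere is mixed and pigs may differ, so first pilot both triggers against caspase-3 and caspase-8 cleavage.

Pyroptotic cells also turn green, so measure how long green precedes propidium iodide entry in each cell. Let your unedited controls define simultaneous. Score a clear green lead with shrinkage and fragmentation as apoptosis, simultaneous signals with swelling as primary lysis, and disagreements as ambiguous.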